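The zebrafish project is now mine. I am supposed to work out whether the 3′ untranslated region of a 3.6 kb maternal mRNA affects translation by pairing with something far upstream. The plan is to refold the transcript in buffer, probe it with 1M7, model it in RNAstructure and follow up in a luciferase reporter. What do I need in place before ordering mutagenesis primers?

Above all, I need a candidate list that doesn't depend entirely on the probing. In refolded, protein-free plant viral RNA, SHAPE-directed folding drops some functional long-range pairings, partly because they are largely unformed in the sample. Browsing suboptimals or nudging parameters doesn't retrieve them. That isn't established for a fish transcript, so I'll treat it as a possibility worth one extra computer run.

I'll make a restrained fold with slope 2.6 and intercept −0.8 kcal/mol, then repeat it with the reactivities removed. Neither gets a distance cap, and the other settings stay fixed. Every distant helix involving the untranslated region in either optimal structure goes on my list. I should expect the second run to fill any gaps only partly, and I don't know how many false leads it will bring.

I mustn't cross off a helix because one side is reactive or paired elsewhere, since functional pairings can look like that. For each candidate I'll order primers to break either side and to restore complementarity, then pursue the ones where the double mutant brings luciferase output back toward normal.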